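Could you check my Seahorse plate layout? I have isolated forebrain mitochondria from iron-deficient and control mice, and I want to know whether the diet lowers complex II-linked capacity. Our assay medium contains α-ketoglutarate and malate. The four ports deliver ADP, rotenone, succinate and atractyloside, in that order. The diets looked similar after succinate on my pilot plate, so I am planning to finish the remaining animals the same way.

Finishing that way could lead you to call the diet harmless when both groups are simply being inhibited by the assay. The α-ketoglutarate is still in the well when succinate arrives. Through aspartate aminotransferase, it favours formation of oxaloacetate, a strong inhibitor of complex II, and rotenone does not block that enzyme. Glutamate drives the reaction the other way. Brain mitochondria can lose 40% or more of their succinate rate on your medium, and a deficit of around a fifth can disappear.

The essential change is to make the medium with 10 mM glutamate and 2 mM malate and no α-ketoglutarate. Then load the ports to give these final concentrations, titrating first to check that they suffice on your plates.

1. Port A delivers 2 mM ADP and 10 mM pyruvate for the complex I-linked rate.
2. Port B delivers about 1.5 µM rotenone.
3. Port C delivers 10 mM succinate for your main endpoint.
4. Port D delivers atractyloside for the non-phosphorylating rate.

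Give every preparation separate wells with the old medium too, since the oxaloacetate explanation is inferred and the size of the effect on plates needs checking. Calculate suppression as 1 − (succinate rate in old medium / succinate rate in new medium), and see whether the diet effect changes with the medium. Confirm your answer in glutamate wells with ports B and C swapped.

Compare absolute rates, because respiratory control ratios can hold steady while both rates fall. A selective succinate defect should spare complex I-linked and separately measured complex IV rates and increase the complex I-linked to complex II-linked ratio. Blaming succinate dehydrogenase itself takes an enzyme assay.

Label the pilot with its substrates and rotenone, and note the possible masking. Do not scale it up, as the diets may be suppressed unequally. They may also prove similar in glutamate.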